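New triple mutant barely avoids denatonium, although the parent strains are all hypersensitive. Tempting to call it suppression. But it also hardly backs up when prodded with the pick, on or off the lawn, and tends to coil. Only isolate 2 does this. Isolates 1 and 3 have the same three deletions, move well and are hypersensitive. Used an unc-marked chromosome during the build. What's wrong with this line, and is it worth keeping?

My best bet is that isolate 2 is still homozygous for the unc marker, perhaps after a recombination that put it beside one of your deletions. A worm that can't back up will fail an avoidance assay whatever it senses, so this isn't evidence of suppression. Isolates 1 and 3 give you the real triple phenotype, which is hypersensitivity.

Compare isolate 2 with the marker strain for the same coiling and poor backing, then check the unc allele by PCR or sequencing if the lesion is known. Otherwise, cross heterozygous marker males to isolate 2. About half the cross progeny should be Unc if it's the same gene. For an X-linked marker, it's easier to cross N2 males to isolate 2, where uniformly Unc sons would support the diagnosis.

If the marker is absent, the next candidate is a background or spontaneous mutation that became homozygous during the build. Outcross to N2 and see whether coiling segregates away from the deletions in the F2.

I wouldn't spend time cleaning it up with two good isolates in hand. Freeze 1 and 3, use both for your experiments, and discard 2 unless the coiler itself interests you. Before freezing, single about a dozen worms from each and keep plates that throw no Uncs, since a recessive marker can hide in animals that move well.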